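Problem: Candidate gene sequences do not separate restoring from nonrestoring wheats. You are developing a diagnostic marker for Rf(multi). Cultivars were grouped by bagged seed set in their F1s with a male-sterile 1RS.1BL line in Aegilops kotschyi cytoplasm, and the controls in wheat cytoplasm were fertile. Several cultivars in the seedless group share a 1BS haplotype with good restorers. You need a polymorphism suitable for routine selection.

Most people first sequence a wider interval. That cannot help if the groups are wrong, and a seedless F1 is insufficient grounds for labelling a cultivar nonrestoring. The same single 1BS can restore normally one generation later. Your controls show only that the sterility depends on the cytoplasm.

Repair the labels first. Cross each seedless F1, as seed parent, with the 1RS.1BL maintainer. Identify the half of the offspring that are 1B + 1RS.1BL by banding or arm-specific markers. Raise them with a known single-dose restorer, the sterile line and wheat-cytoplasm controls, and score bagged heads on each plant. An F2 is no substitute, because pollen competition favours the restorer.

Where seed set matches the single-dose standard, around 2 per spikelet, move the cultivar to the restoring group. Expect this more often than not, although the supporting evidence is narrow and each cultivar needs its own check. Retain a nonrestoring label only when additional backcrosses and another tester support it. Then repeat the marker search, allowing that no true nonrestorers may remain.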